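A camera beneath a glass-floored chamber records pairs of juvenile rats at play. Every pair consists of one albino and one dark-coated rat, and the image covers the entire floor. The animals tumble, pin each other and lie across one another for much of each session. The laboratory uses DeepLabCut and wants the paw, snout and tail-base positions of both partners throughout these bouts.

Consider what reaches the camera during a tumble: eight paws in a small patch, attached to two differently colored bodies. A multi-animal model finds generic paws, then decides which body and track each belongs to. Overlap makes those decisions ambiguous, so points are discarded or exchanged. Further annotation leaves that ambiguity largely intact.

Yet the surrounding fur indicates ownership. It follows that the albino's left forepaw can be learned as a landmark in its own right, leaving nothing to group afterward.

So treat the pair as one animal. Set `multianimal=False` and define 2 × 6 = 12 parts, such as `albino_left_forepaw` and `dark_left_forepaw`. Connect parts only within a rat. Label both partners in many tumbles, adding roughly 200 frames per round until held-out accuracy flattens.

All twelve points will always be returned, including bad guesses, so flag sudden jumps. Experience with this approach is limited and mostly from mice. Test it on your underside view by comparing both modes on the share of all hand-labeled points recovered with correct position, landmark and identity.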